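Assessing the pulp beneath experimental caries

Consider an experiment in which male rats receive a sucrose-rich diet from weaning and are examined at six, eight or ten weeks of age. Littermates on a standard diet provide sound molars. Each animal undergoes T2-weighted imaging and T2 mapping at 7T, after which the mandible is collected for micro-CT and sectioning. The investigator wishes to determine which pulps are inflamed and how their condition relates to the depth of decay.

The pulp horns of healthy young rats are bright on nearly all T2-weighted scans. Cusp wear may be responsible, although this is unproven. Horns beneath moderate caries look similar, so equating brightness with edema would classify almost every normal molar as diseased. As inflammation advances, brightness occupies more of the pulp without a detectable gain in peak intensity. At exposure, the most inflamed tissue becomes dark.

Assessment starts with independent staging. Micro-CT assigns each lesion to middle-third dentin, inner-third dentin or pulp. Any scans obtained before six weeks are treated separately because the apices may remain open. Sound teeth then establish the normal bright territory at each age, with some withheld for validation.

The decisive step is to compare each pulp with that territory across neighboring slices. A bright horn alone is reported as indistinguishable from normal, which does not exclude early pulpitis. Broader coronal brightness suggests spreading inflammation. A dark focus bordering an exposure suggests severe inflammation, although the remaining pulp may heal once that focus is removed.

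Local signal is expressed as follows:

Signal ratio = maximum pulp intensity beneath the lesion / maximum deep masseter intensity in the same slice.

Maxima are used because included dentin depresses a mean. The region must be small enough to keep adjacent bright pulp from hiding a dark focus, and T2 maps must confirm stable muscle across ages and animals. Spread may also be expressed, provisionally, as the fraction of coronal pulp exceeding a muscle-normalized threshold, with sound controls defining the threshold and normal range.

Finally, the withheld teeth should score negative, and readings should be compared with sections. CD43- and CD68-positive cells are expected in areas of spread and in dark foci, but not in sound horns. MMP9 is expected only in dark foci. This check matters because the supporting evidence is narrow and diagnostic accuracy is unknown. Early pulpitis remains a histological diagnosis.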